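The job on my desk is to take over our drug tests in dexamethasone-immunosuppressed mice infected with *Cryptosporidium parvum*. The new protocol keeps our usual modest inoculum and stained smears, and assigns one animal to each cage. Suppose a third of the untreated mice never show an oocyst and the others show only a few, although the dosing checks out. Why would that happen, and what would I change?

I'd house them four per cage throughout before changing anything else. Isolated mice in this model shed less often and far less heavily than grouped ones, so those controls would be unsurprising. The reason is unknown, and social stress and re-exposure among cagemates are only guesses.

I can still get individual counts by collecting pellets from each mouse repeatedly and averaging. Cagemates aren't independent, though, so my replicates become cages. I'll rewrite the protocol to randomize several cages of four to each arm and compare their means.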